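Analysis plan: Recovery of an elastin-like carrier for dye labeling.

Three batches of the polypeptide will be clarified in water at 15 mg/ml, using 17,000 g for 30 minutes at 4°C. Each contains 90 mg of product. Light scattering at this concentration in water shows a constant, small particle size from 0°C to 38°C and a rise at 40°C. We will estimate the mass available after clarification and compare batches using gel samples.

Rationale: Cold-spin duration affects recovery when a hydrophobic elastin-like protein begins aggregating near the centrifuge temperature. Early aggregates can then sediment, and shortening the run saves product. Our carrier shows no growth until more than 30°C above the spin temperature, measured at the working concentration and in the working solvent. That source of loss is absent, so we will keep the standard 30-minute clarification.

Expected value: We will plan on close to 90 mg in each supernatant, less ordinary handling losses such as liquid left with the debris. No deduction for aggregation will be applied, and no series of spin times is needed.

Measurement: We will record input and supernatant volumes and quantify the carrier band by densitometry within the stain's linear range. After correction for dilution and volume, recovery will equal supernatant carrier divided by input carrier.

Reporting: We will give each batch's recovered mass, together with the mean and range. The supernatants will then proceed to the usual collection above their transition temperature.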